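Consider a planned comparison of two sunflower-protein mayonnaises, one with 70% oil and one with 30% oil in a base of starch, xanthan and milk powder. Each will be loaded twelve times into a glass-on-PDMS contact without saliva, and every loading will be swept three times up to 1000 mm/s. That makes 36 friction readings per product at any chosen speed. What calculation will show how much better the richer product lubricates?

Average only same-numbered sweeps across loadings, and calculate a separate product gap for each sweep, including the first.

To see why, fix the speed and write a reading on sweep s as μ = a × r(s) + e. Here a is the product's expected first-sweep friction, r(s) is the fraction remaining on sweep s, with r(1) = 1, and e is scatter. In these mayonnaises r falls with successive sweeps, and falls further in the reduced-fat product. The expression makes no assumption about whether the sample or the surface is changing, which is unsettled.

With L for light and F for full-fat, the expected gap is

D(s) = aL × rL(s) − aF × rF(s).

Thus D(1) = aL − aF, whereas D(s) approaches zero as rL(s)/rF(s) approaches aF/aL. Discarding sweep one estimates [D(2) + D(3)]/2, which can be almost nothing. Pooling estimates [D(1) + D(2) + D(3)]/3, only a third of the initial gap if the later gaps vanish. It also counts dependent readings as replicates.

Averaging at fixed s reduces the scatter without mixing different values of r. Therefore report D(1), D(2) and D(3), each from twelve loadings per product.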